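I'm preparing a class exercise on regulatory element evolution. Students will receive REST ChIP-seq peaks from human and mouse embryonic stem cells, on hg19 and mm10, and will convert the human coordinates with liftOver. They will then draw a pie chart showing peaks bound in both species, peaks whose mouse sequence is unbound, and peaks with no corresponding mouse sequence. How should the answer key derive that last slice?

Start from what a failure records: one pipeline did not place the peak. Another pipeline may succeed. For these data, permissive liftOver and the Ensembl EPO multispecies alignment (release 73) each miss about 30%, but their misses only partly coincide.

Take N peaks. Let A be the number placed by liftOver at minMatch 0.1, and B the number with at least one base aligned to a mouse base in EPO. Adding A and B counts the C shared successes twice, so A + B − C peaks are placed. Therefore:

Non-alignable fraction = 1 − (A + B − C)/N.

The liftOver-only answer, 1 − A/N, exceeds this by (B − C)/N, the share that only EPO places. Expect that subtraction to shrink the slice by half, to roughly 15%.

The formula cannot tell whether single-source placements are correct, so have students check that their flanking genes match between species. Then divide the placed peaks by whether they overlap a mouse peak, and reserve the last slice for those that both sources miss.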